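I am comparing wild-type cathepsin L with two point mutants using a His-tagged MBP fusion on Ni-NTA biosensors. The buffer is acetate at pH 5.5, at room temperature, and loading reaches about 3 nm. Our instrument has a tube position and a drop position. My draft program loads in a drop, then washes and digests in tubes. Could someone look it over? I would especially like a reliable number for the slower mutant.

Move the last wash and the digestion into drops. With your draft, acid-weakened tag binding will let a few percent of the substrate wash away each minute, so even a dead mutant could appear active. The same surface in 4 µL should show almost no net loss, while cleaved, untagged fragments still depart.

Program these steps at 2200 rpm, all in your reaction buffer.

1. Collect a baseline for 30 seconds in a 250 µL tube.
2. Saturate the sensor in a drop, starting with 14 µM substrate for 60 seconds.
3. Remove excess in a tube for 60 seconds, accepting some decline.
4. Wash in a new 4 µL drop for 30 seconds, where the trace should go level.
5. Exchange it for 4 µL of enzyme.

Report the negative slope in nm/s over the linear stretch, about 2 to 10 seconds, less any drop blank. Match loading across variants. Support for drop stability comes only from short runs under narrow conditions, so check that fully inhibited cathepsin gives a nearly flat trace.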